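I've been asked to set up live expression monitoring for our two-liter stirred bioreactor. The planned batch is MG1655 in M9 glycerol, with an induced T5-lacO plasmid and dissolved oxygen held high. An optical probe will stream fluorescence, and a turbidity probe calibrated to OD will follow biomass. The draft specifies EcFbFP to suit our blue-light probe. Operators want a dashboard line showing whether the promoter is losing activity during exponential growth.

The tempting dashboard line is one probe divided by the other. With EcFbFP, that line will slide downward and invite someone to add more IPTG. This is the same combination of strong plasmid promoter and minimal medium in which EcFbFP and PpFbFP fade per unit OD while YFP holds nearly steady. Flavin supply may lag behind synthesis, though that is only one possible explanation. Recalibrating the probes won't help with something that happens in the cells.

So I'm changing the specification to iLOV. It doesn't have that decline, and I can read it with blue light, at 450 nm excitation and 495 nm emission.

Before anyone acts on the display, I want replicate batches of the iLOV strain, a YFP strain differing only in its reporter, and nonexpressing cells. I'll match medium, induction and aeration, and read YFP samples on the bench fluorometer. Then I'll subtract the nonexpressing fluorescence/OD for each channel and compare the exponential portions.

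If the shapes differ, I'll sample for mRNA before releasing the dashboard. If they match, corrected iLOV fluorescence/OD goes on the screen.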